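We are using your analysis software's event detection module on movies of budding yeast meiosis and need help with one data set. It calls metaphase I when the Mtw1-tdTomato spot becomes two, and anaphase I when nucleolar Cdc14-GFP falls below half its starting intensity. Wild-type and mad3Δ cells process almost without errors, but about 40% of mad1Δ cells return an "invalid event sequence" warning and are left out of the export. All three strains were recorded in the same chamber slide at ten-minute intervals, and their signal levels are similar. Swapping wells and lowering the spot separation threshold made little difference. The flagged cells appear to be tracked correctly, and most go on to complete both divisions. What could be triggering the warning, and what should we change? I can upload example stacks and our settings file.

Most likely, the events really are reversed. Cells lacking Mad1 or Mad2 often release Cdc14 before the kinetochores split in meiosis I, while wild type and mad3Δ keep the expected order. The mechanism is unclear, but release can call anaphase I too early in mad1Δ.

- Check both event frames in ten flagged cells. Ties may just be undersampling, but faster imaging won't fix true reversals.
- If your settings permit, allow tied or reversed events. Otherwise, score these cells manually, since excluding them biases the comparison. Report release as its own event.
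- Next time, call anaphase I in all strains by abrupt loss of bulk Rec8-GFP in place of Cdc14-GFP, imaging every three to five minutes at reduced exposure. Sustained spindle elongation with tagged Spc42 is a fallback, once checked against Rec8.
- Time Mtw1 reclustering to splitting separately, since mad1Δ can lengthen this while shortening metaphase.

If the order looks normal, check whether bleaching or focus drift triggers the Cdc14 threshold early. Please upload the settings file, three flagged stacks and one accepted stack.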